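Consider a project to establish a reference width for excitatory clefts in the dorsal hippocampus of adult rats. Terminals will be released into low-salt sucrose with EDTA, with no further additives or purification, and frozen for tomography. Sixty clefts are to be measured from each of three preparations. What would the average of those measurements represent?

Isolation leaves a fraction f of terminals postsynaptically sealed, with mean width S, and the remainder open, with mean width O. Therefore:

Pooled mean = fS + (1 − f)O = S + (1 − f)(O − S).

Here O is about 40 nm, while S is slightly above 30 nm, near intact cultured synapses. With f around one fifth, the mean lies close to O and moves whenever f does. More measurements cannot remove that dependence, but classifying first does. Estimate S and O separately with identical landmarks, and adopt S as the reference if it matches intact synapses measured likewise.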